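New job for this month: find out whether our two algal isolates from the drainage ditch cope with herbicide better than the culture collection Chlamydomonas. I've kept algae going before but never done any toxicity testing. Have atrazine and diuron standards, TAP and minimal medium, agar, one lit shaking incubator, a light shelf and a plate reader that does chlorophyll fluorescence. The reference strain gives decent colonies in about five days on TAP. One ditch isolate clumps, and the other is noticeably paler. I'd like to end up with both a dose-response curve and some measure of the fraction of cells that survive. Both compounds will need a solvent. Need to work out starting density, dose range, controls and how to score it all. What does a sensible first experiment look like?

I'll start with a 72-hour range-finder in 96-well plates, then wash and plate cells for survival. I'll use minimal medium, since both herbicides block photosystem II and the acetate in TAP would mask their effect.

- I'll acclimate all three strains, then seed exponential cells at about 50,000 per mL, 200 µL per well, in triplicate, shaking under even light at 25 °C.
- Eight half-log doses will cover 0.01 to 30 µM atrazine and 0.001 to 3 µM diuron, with 0.1% DMSO throughout.
- Each strain needs untreated and solvent controls, plus medium blanks, with water in the edge wells.
- I'll read fluorescence daily and fit EC50s to growth rates relative to each strain's solvent control, which allows for the pale isolate. These herbicides raise fluorescence per cell, so I'll check against OD750 or counts.
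- For survival, I'll wash control cells and those from the top three doses, count them and spread about 200 per TAP plate, dividing treated plating efficiency by the control's. High survival is plausible, since these compounds mostly arrest growth.

First I need to check that both isolates form colonies on TAP, allowing two weeks. If pipetting won't disperse the clumper, its colonies represent clumps, so I'll score survival microscopically with fluorescein diacetate. Then I'll run three independent repeats with twofold steps around each EC50.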